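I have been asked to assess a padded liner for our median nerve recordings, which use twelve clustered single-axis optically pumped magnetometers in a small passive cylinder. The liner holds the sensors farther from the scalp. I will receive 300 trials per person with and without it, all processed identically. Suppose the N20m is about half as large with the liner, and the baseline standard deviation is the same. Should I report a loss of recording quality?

My first reading is that half the response means a worse recording. Before accepting that, I should recall when it would be wrong.

With arrays like ours, first-order homogeneous field correction also roughly halves the N20m. It subtracts whatever looks uniform over the cluster, which includes both interference and some brain signal. Because noise generally drops by a larger proportion, signal-to-noise ratio (SNR) goes up. If I were comparing corrected and uncorrected copies of one recording, peak height would mislead me.

Here, though, processing is identical and the baseline standard deviation stays put. SNR is |peak mean − baseline mean| / baseline standard deviation. Halving the numerator while leaving the denominator alone halves the ratio. Brain fields weaken with distance, so the extra gap is the natural explanation, but the arithmetic holds whatever the cause.

The ordinary comparison will therefore do.

1. I'll run both conditions through our existing pipeline, with the same mains notches, band-pass filter and reference regression. Any other cleaning stays the same for both.
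2. I'll retain the same good channels and average equal numbers of trials, so that neither condition benefits from extra averaging.
3. I'll take the mean over 3 ms at the N20m peak, along with the mean and standard deviation from −0.2 to −0.1 s.
4. I'll calculate SNR at every sensor and compare each person's highest value with and without the liner.
5. I'll tabulate amplitude, baseline noise and SNR together, so that colleagues can see which quantity changed.

I don't need a separate test of field correction to answer this question, since it isn't what differs between the conditions.

If the response halves over unchanged noise, I will report that the liner costs about half our sensor SNR, and recommend the closer mounting wherever it is safe and comfortable.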